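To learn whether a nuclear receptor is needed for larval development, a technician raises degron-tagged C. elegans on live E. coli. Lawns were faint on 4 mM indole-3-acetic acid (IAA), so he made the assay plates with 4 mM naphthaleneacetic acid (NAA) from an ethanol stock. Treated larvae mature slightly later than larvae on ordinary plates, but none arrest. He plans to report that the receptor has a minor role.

**1. Did changing acids secure the food supply?**

Probably not. Both acids in ethanol appear to support less bacterial growth at this concentration than NAA's potassium salt, K-NAA, in water. Evidence is scant, so he should compare lawns seeded alike.

**2. Does the absence of arrest establish a minor role?**

No. Arrest can depend on which auxin is used, while the delay could be nutritional.

**3. What should he run next?**

He should score development on aqueous K-NAA and on IAA, since neither is always more effective, with equal food, matched solvent controls and untagged larvae.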